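An estradiol-controlled gene for making auxin is meant to show whether this hormone helps plant cells grow into callus. Yet uninduced cells can express enough to benefit already, so comparing them with induced cells conceals the gain.

Likewise, a bacterial mutant given its missing enzyme on an inducible plasmid can resume polysaccharide secretion without any inducer. In both cases, the supposedly empty condition holds enough activity to work.

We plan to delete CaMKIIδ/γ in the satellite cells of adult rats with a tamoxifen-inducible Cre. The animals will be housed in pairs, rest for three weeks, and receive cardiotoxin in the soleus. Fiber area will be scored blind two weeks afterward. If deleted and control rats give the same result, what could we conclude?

The deleted rats correspond to the uninduced cultures, and old kinase to the leak. Equal fibers could simply mean that both groups began repair with CaMKII. Unlike a leak, stored protein needs no fresh synthesis, so a better genetic switch would not remove it.

In mice, preliminary evidence shows that CaMKII can outlast deletion by three months in quiescent satellite cells, making waiting unreliable. In rats, this is a suspicion to test.

1. Blot freshly isolated satellite cells after tamoxifen. If the protein is gone, one injury suffices.
2. If it remains, give all groups a preparatory injury, which should dilute it through division.
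3. Allow full regeneration, piloting the eight weeks used in mice.
4. Confirm protein loss in myoblasts from a separate injured cohort.
5. Reinjure the same muscle, and base your conclusion on fiber area 14 days later.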